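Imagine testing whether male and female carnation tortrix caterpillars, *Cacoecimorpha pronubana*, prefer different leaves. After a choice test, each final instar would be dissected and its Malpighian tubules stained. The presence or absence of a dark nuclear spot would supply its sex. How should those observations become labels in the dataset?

The spot consists of W chromosome copies, so its presence indicates a female. Absence indicates a male only if females reliably show it. In *Lobesia botrana*, third-instar females do, but some fifth-instar female nuclei appear blank. Active W regions could be keeping the copies apart, or a minute spot could be escaping notice.

Since related species differ, reliability must be measured against something independent. Therefore, sex about 20 final instars of each sex by gonads, score about 30 nuclei each blind, and label your caterpillars from slides only if the sexes divide cleanly.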